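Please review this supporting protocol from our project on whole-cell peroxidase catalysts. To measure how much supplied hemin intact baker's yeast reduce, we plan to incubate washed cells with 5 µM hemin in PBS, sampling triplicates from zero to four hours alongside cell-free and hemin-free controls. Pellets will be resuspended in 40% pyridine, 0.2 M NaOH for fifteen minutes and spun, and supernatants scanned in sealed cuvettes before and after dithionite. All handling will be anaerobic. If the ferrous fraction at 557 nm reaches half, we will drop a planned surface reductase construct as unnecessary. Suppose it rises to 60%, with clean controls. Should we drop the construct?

The decision requires that the 60% represent hemin reduced by intact cells before sampling. The band at 557 nm, however, reports ferrous heme present after fifteen minutes in alkaline pyridine. Reoxidation by air is limited by anaerobic handling and would lower the result anyway. Endogenous heme is covered by the hemin-free control, and reduction by the reagents alone by the cell-free control.

Extraction is harder to dismiss. Pyridine and NaOH permeabilize yeast, releasing glutathione, protein thiols and other reductants. Alkali converts thiols to reactive thiolates, while pyridine coordination makes ferric heme easier to reduce. If cells holding millimolar glutathione make up even 1% of the extraction volume, they supply tens of micromolar thiol, ample for micromolar hemin. Without oxygen, the product persists. Neither control would reveal this, because one lacks the cellular reductants and the other lacks the added hemin.

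A rise from time zero might seem to exclude such an artifact, but early and late pellets are not equivalent. Over four hours, the amount and location of bound hemin can change, as can the reductants extractable from starving cells. Dithionite establishes the total heme in the extract without showing when any of it was reduced. Moreover, 60% of pellet heme equals 60% of supplied hemin only if essentially all of it is recovered there.

The discriminating test is to incubate cells without hemin for each duration, then add ferric hemin with the extraction reagent, matching the amount recovered from the corresponding experimental pellets. Substantial ferrous signal would show that this assay cannot isolate reduction by intact cells. If the spike stays ferric, the measurement becomes credible and can be compared with the threshold as a fraction of total hemin supplied.

The construct should stay in the plan pending that test, since there is a serious risk that the extraction itself produced much of the ferrous heme.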